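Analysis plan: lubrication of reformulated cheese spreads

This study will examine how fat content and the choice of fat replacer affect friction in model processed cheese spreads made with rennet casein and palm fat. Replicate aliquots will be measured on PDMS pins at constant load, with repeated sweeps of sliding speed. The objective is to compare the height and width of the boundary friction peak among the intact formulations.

The primary outcome will be the mean first-sweep curve of each formulation, from which peak height and width will be taken. In such spreads, subsequent sweeps give a lower and narrower peak, although the change is smaller when corn dextrin alone replaces fat. Excluding the first sweep or pooling all sweeps would thus confound formulation with the effect of previous sliding.

Each replicate will be a fresh 1 g aliquot, loaded on clean surfaces and swept three times. Means and standard deviations will be calculated across aliquots at each speed, separately for each sweep number.

Before the main series, the surfaces will be cleaned after a three-sweep run of full-fat spread, and a fresh aliquot will be measured on the same pins. If the high initial peak is not restored, the pins will be conditioned and the test repeated.

Second and third sweeps will be reported as secondary outcomes describing sheared material, with no mechanism inferred from friction alone. All conclusions about the intact formulations will rest on the first-sweep means.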